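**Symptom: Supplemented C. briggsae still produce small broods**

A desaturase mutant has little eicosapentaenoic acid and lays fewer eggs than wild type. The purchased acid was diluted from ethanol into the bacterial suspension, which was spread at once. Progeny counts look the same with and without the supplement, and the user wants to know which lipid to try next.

**Action:** Retry the same lipid as its methyl ester. Free acids added at seeding can give false negatives, probably through poor uptake, and sodium salts may do likewise. Start at 50 µM based on agar volume, mixing 5 µL of 100 mM ethanol stock into the food for each 10 mL plate immediately before spreading. This advice is extrapolated from other lipids in C. elegans, so run ester, acid and solvent plates together and titrate. Do not exclude the lipid until analysis of washed worms shows that it arrived.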